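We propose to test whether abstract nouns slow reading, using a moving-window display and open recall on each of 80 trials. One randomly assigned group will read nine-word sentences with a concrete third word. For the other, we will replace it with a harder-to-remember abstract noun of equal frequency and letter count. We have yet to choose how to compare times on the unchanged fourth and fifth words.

Shared words are being compared across easier and harder versions of a task, so I considered whether the overall amount of material could reset readers' pace. In this paradigm, adding words can make the original ones about a quarter faster, perhaps because the mask previews the sentence's extent. That could conceal a slowdown.

However, it requires a difference in length, and this proposal only substitutes. Both groups see nine words under identical masks. The ordinary analysis is appropriate: model log reading time on words four and five by noun type, with participant and item intercepts and a by-item slope if supported. Code the groups −0.5 and +0.5, and report 100 × (exp(b) − 1) as the percentage change, where b is the noun-type coefficient.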